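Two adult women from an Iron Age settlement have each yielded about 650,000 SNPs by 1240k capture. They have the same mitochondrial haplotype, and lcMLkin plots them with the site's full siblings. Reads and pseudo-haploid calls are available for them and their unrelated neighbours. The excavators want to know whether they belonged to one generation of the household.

Draw one allele from each woman, and let unrelated copies differ with probability b. Where the women share j copies by descent, the draws hit the same ancestral copy with probability j/4. Expected mismatch is therefore b(1−j/4).

A child receives one maternal copy everywhere, giving a constant 0.75b. Siblings share zero, one or two copies with probabilities 1/4, 1/2 and 1/4, giving b, 0.75b or 0.5b. The means are equal, but crossovers are sparse, so siblings' levels form long blocks.

The estimate of k0, the zero-sharing fraction, ignores this arrangement. Scattered errors could raise it, and more SNPs do not remove bias. Whatever the cause, well-covered parents and children can cluster as siblings, so the blocks should always be examined before generations are assigned.

Resolving steps of 0.25b requires widening 1 Mb windows until sqrt(p(1−p)/n), for n SNPs with mismatch p, is much smaller than that. The same inheritance predicts that ancIBD, after individual GLIMPSE imputation, will recover nearly complete sharing for mother and daughter and a fragmented three quarters for sisters. Concordant checks outrank k0, and discordant ones leave the type undecided.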